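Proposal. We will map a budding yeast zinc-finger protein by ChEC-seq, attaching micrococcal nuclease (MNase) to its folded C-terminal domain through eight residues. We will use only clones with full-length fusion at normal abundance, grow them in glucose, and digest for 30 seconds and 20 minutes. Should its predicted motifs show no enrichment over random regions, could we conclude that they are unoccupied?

Review. Poor expression would be most readers' objection, but your clone selection disposes of it.

My concern is that detection asks more of the protein than the hypothesis does, which lets real activity pass unseen. An enzyme in young brain organoids can likewise seem missing when only the medium is sampled, possibly because its product never gets out.

Your protein must both bind and put MNase within cutting distance. If the terminal domain prevents that, you would dismiss occupied motifs, so the conclusion would not follow.

Eight-residue linkers can lose all detectable cleavage, probably from inadequate reach, with no assured gain in precision. Please use about 33 residues, with 3×FLAG between protein and nuclease, before interpreting a negative. Choose the terminus nearer the DNA if orientation matters. Base your calls on the 30-second sample, and validate poor-motif peaks at 20 minutes independently.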